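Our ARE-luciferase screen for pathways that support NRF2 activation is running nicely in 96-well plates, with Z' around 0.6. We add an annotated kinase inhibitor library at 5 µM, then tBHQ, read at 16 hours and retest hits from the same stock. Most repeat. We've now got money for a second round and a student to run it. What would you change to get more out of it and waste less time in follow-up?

I'd put the money into counterscreens and independent confirmation. Retesting the same stock shows reproducibility, but toxicity, luciferase inhibition and off-target effects all reproduce too. Start the student on your existing hits.

- Multiplex a viability readout such as CellTiter-Fluor, and run a constitutive reporter with the same luciferase and similar half-life. This catches general transcription and translation inhibitors. Adding compound to untreated reporter lysate exposes direct enzyme inhibition.
- Replace the single dose with 0.05, 0.5 and 5 µM, since many kinase inhibitors are promiscuous at 5 µM. Run eight-point curves on survivors and compare potency with known cellular target inhibition.
- Try reading at 6 to 8 hours, with tBHQ near its EC80. If Z' holds, you'll get fewer secondary effects.
- Rank by target, favouring kinases hit by two or more unrelated compounds, and check whether other inhibitors of that kinase were inactive.
- Retest with sulforaphane or CDDO-Im, because tBHQ needs oxidation to work and some hits may affect only that step.

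Buy fresh powder for the best ten or so, then measure NQO1 and GCLM mRNA and NRF2 protein. Take the top few targets into CRISPRi or siRNA before any mechanistic work. Agree the pass criteria beforehand, and if money is tight, keep the constitutive reporter and dose curves ahead of extra compounds.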